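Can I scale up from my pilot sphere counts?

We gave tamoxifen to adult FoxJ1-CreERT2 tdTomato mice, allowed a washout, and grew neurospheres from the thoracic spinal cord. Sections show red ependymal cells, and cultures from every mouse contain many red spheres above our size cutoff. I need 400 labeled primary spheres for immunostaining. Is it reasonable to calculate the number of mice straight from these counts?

Yes, the ordinary calculation applies.

Ependymal labeling causes trouble when people want spheres from the adult lateral ventricle. There, both ventricular electroporation and FoxJ1-driven recombination mark cells that almost never found full-sized spheres. Bright sections then predict a yield that fails to appear, and the remedy is tamoxifen induction in a GFAP-CreERT2 reporter line.

Your tissue is spinal cord, where FoxJ1-positive cells around the central canal do form spheres. Your driver marks the right population, and the large red spheres are what you should expect. Keep your current line.

Take p as the number of red spheres above the cutoff divided by all spheres above the cutoff. Then calculate mice = 400 / (p × total spheres per mouse), and round up. Look at the spread among your pilot animals to decide how much margin to add for a poor preparation. Keep the tamoxifen schedule, length of cord and plating density the same, so that the estimate carries over. If you intend to describe the cells as self-renewing, passage a sample as you normally would.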